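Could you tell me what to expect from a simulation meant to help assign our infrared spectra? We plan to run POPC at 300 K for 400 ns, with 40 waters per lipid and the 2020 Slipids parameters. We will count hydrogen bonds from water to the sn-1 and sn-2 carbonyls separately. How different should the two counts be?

Your counts depend on atoms just outside the region that this release was refitted to improve, the headgroup and glycerol. When one stretch of a flexible molecule is adjusted, whatever hangs from it can be repositioned, even while the model's overall agreement with experiment hardly changes.

Here the esters hang from the adjusted backbone, and their depth affects how much water reaches them. Structural reasoning puts sn-1 deeper, so it ought to be drier. I suspect your counts will come out too alike, tempting you to dismiss hydration as the source of a spectral difference. I can't give you a size for that error.

What is known, on limited evidence, is that the update places both POPC esters at the same depth and roughly quadruples the sn-1 order error, probably because the chains leave the backbone differently. Area per lipid gives no warning.

Run the original parameters alongside it, with both cutoffs at 1.4 nm. Compare each chain's order with NMR, and look for differences above 0.02 between the paired hydrogens on sn-1 C2 and C3. Then check that the sn-1 ester lies closer to the bilayer center by more than the block-averaged uncertainty. These tests favor the original, so base your assignment on it, and count hydrogen bonds in both to see how much the choice matters.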